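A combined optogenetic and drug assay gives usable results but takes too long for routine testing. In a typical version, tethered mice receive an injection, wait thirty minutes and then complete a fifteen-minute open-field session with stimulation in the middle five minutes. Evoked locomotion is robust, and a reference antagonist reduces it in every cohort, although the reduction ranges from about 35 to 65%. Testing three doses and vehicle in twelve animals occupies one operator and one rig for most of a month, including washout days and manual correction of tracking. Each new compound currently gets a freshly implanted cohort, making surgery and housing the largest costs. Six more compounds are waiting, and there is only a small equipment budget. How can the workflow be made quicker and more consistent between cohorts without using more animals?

The biggest gain will come from reusing one implanted cohort across compounds and running several mice at once. Expression and implants usually last months, so two cohorts of twelve could cover three compounds each, replacing six rounds of surgery with two. Check that your animal protocol covers repeated dosing.

Start by staggering injections so that one mouse waits while another runs. With twenty-minute slots, twelve mice take about four and a half hours. Testing twice weekly in a balanced Latin square then completes three doses and vehicle in two weeks, provided the gaps cover at least five half-lives. Spend the budget on two to four simple arenas under one camera, each with an LED if it delivers enough power, or a split laser output measured at every tip. Four arenas bring the day under two hours.

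Fix tracking at the source with diffuse lighting, a matte contrasting floor and a tether that blends into it. If errors persist, train SLEAP or DeepLabCut on your existing videos and validate against your corrected tracks. You can also drop the final five minutes if recovery never affects your decisions.

Some of the 35 to 65% range is probably sampling noise, so bootstrap your old data to see how much twelve mice should vary. To reduce the rest, wait for stable expression, habituate to injection and tethering, and set each mouse's light to give about 70% of its maximum response, since saturating stimulation can mask antagonism. Keep time of day fixed. Analyse stimulated minus prestimulation speed against each mouse's own vehicle session, and report baseline speed to expose sedation. Sedated mice may move in response to light they normally ignore, so before calling a sedating compound a weak blocker, check that the remaining rise exceeds that in opsin-free mice given the same dose and light. Reusing cohorts frees enough animals for this.

Run the reference antagonist at the start and end of each cohort as a benchmark. Between compounds, require the vehicle response to return to a preset range, such as within 20% of its original value, and put long-acting compounds last. If time is still short, screen all six at one high, tolerated dose with shared vehicle sessions, and run full curves only on the hits.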